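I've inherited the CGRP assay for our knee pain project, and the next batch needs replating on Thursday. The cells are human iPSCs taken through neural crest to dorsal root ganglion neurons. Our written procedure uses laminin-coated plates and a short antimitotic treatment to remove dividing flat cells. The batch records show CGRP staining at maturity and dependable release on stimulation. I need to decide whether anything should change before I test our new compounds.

CGRP output can depend on which cells a neuron grows up beside. Trigeminal placodes seem to need their flat neighbors to stay peptidergic, and isolating them costs them their CGRP. If I had placodes, I would take the entire dish through Accutase and reseed 200,000 cells/cm² on Matrigel with forskolin, and I would be wary of the antimitotic.

My cells come through neural crest, though. There are no placodes here to separate from their surroundings, and that replating method has not been established for dorsal root ganglion neurons. A flat shape alone doesn't make our dividing cells the same supporting population. The records also show that our neurons still make and release CGRP after the cleanup, so the loss I would worry about isn't happening.

I'll follow the existing procedure on Thursday, antimitotic included. Once the batch matures, I'll do our routine CGRP and neuronal co-stain and run vehicle, stimulated and KCl control wells. If those pass, the compounds go on as scheduled.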